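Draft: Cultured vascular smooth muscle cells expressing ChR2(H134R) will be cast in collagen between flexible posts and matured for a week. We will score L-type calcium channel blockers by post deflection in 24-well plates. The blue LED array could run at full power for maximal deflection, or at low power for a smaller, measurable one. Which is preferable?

Comments: Deflection records only the outcome, so a bypass could hide successful inhibition. Golgi export similarly continues after sorting fails, because cargo drains away through other carriers.

In aorta, strong light alkalinizes cells and preserves contraction despite L-type block, apparently by admitting calcium through ChR2. If your constructs behave similarly, good blockers will look inactive. I favour low power, set as follows.

1. Check that 1 µM nifedipine nearly abolishes KCl contraction.
2. Measure deflection from 0.01 to 7 mW/mm², with and without nifedipine.
3. Screen where it removes at least 95% of the response.
4. Above 0.1 mW/mm², first confirm that intracellular pH is stable.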